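Dear colleague,

Modellers naturally suppose that submitting a receptor by itself yields its unpartnered shape. However, AlphaFold 3 can fold the receptor's loose tail into the docking cavity, where it probably imitates a partner and biases the structure toward opening.

Immunologists similarly trust wells without peptide to be unstimulated, although a kit's medium can provoke spleen cells from immunized mice, possibly because they recognise an ingredient. By quite different routes, each blank acquires a substitute for what was withheld.

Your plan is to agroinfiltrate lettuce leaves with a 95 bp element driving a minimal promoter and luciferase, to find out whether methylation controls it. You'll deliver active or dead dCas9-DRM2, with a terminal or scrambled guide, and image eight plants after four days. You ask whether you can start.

Your blank also sits in surroundings that could deliver the treatment, which would shrink any contrast. Lettuce's methyltransferases are the counterpart of the tail and the medium, and could make a responsive element seem inert. This probably happens in Nicotiana benthamiana. In lettuce I only suspect it, and bisulfite sequencing of the scrambled-guide reporter should tell you.

You can't trim away or replace this source, so undo its work. Before starting, add dCas9-TET1, since removing methylation can disclose an effect that DRM2 overlooks. Include dead TET1 and dCas9 alone, and test a central guide separately from your terminal one. Should the reporter prove saturated, shift the gain-of-methylation test to budding yeast, which doesn't methylate its DNA.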